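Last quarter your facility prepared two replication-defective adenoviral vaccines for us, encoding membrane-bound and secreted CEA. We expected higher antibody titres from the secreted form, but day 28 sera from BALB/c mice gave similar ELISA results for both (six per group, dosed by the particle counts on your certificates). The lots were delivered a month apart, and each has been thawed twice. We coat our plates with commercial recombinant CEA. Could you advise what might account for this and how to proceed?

The result may well be real, since membrane-bound CEA stimulates B cells efficiently and is also shed. We suggest checking three things:

1. The ELISA may be saturated. Run full serum dilution curves first, and stain CEA-positive cells to compare recognition of native protein.
2. Equal particle counts can conceal different infectious doses. Titrate both lots together, ideally alongside unthawed aliquots, although two thaws in suitable buffer rarely cost much.
3. Secretion may be poor. Infect cells at matched infectious doses and measure CEA in supernatant and lysate at 48 hours.

If the lots differ, repeat with single-use aliquots, matched by infectious units. If everything checks out, a large advantage is unlikely at this dose, though six mice could miss a twofold difference. Ten per group at a tenfold lower dose may be more discriminating. Even diluted adenovirus can mask differences, possibly because each transduced cell still makes ample antigen, so if you might use other platforms, compare both forms as low-dose mRNA before dropping either.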